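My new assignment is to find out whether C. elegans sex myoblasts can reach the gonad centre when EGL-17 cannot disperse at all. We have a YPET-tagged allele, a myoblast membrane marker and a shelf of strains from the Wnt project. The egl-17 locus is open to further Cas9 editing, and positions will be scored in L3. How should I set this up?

Restricting a tagged ligand brings borrowed traps to mind, and a trap that holds one protein can miss another, giving a falsely reassuring phenotype. The muscle Morphotrap that works for Wnt does that with EGL-17::YPET, and the cause isn't known. If I had to leave the gene alone, I'd express EGL-15(5A) in muscle, verify capture and depletion, and expect only about half the cells to stray.

But that difficulty requires a separate binder to catch released ligand. I can edit the gene, and I want no release, so I need no binder. I'll take the standard route of adding a membrane tether at the locus, which gives fully penetrant defects for EGL-17, and score both myoblasts against untethered controls, staged by vulval development.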